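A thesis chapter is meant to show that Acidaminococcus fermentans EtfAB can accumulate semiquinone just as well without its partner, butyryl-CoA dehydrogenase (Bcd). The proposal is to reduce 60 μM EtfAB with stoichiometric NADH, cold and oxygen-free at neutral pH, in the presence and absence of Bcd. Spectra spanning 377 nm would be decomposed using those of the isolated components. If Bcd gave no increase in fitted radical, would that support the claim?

It would not, as following the signal into the fit shows.

Let c be the true radical concentration, ε its absorption coefficient in the free protein, and ε′ its coefficient in the mixture. In a 1 cm cell it contributes ε′c. Even if everything else is subtracted perfectly, the analysis returns

c(fitted) = c × ε′/ε.

Without Bcd the ratio is one. With Bcd it is probably lower, though the absorbance drop on mixing could come from other flavins. A real gain could therefore shrink in the fit. Bcd does in fact raise the yield, to around one radical per EtfAB, while the 377 nm trace remains nearly level.

To test the references, bring EtfAB to peak semiquinone with dithionite, mix it with Bcd, and subtract the separately measured spectra at equal concentrations. Run an oxidized control too.

Any remainder, or a level trace, calls for electron paramagnetic resonance, whose double integral I does not involve ε:

c = I/s,

where s is the calibration slope from dithionite-titrated semiquinone standards. Measure replicate frozen endpoints with and without Bcd at 130 K, using identical nonsaturating settings, and base the chapter on those counts.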